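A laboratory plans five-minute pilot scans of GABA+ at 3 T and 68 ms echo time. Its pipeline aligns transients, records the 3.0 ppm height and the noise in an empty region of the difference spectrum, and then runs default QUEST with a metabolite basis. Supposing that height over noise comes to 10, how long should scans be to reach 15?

A fit with a closed list of components invites caution, since omitted signals can end up in those that remain. Here GABA probably broadens over macromolecules and a separate 3.2 ppm feature, giving a clean residual but a poorer estimate. That is why concentration fits are judged by component coverage and grey matter tracking.

For that error to reach the schedule, though, a fitted quantity must enter the calculation. Both height and noise are read before fitting, so nothing QUEST does can change them.

Use the ordinary square-root rule for averaging. A 1.5-fold improvement needs 2.25 times as many transients, so book about eleven and a half minutes of acquisition.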